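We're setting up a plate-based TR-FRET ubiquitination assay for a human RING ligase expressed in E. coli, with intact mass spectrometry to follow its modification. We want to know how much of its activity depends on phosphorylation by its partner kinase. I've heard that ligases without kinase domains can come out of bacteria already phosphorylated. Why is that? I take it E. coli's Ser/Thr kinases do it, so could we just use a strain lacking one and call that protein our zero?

Make your zero with a phosphatase, and compare it with both untreated and rephosphorylated ligase from the same batch.

The effect is real. Arabidopsis SINA2 purified from E. coli carries Ser/Thr phosphate, loses much of its phospho-signal and in vitro activity with lambda phosphatase, and substantially regains both with its kinase, CDKG1. Host kinases are the most plausible explanation, but that is an inference: removing and replacing phosphate doesn't identify what first attached it. A deletion strain could therefore leave you with phosphorylated protein that you trust as blank. Nor does SINA2 tell us whether your human ligase is affected at all.

Start by dialyzing against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, and set aside an untreated share. Expose another share to lambda phosphatase in its reaction buffer for two hours at 30 °C, with a parallel mock. Remove or inhibit the phosphatase. Then rephosphorylate some of that material with the partner kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP, alongside a catalytically dead kinase.

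Load equal ligase per well in matched buffers. Examine the same samples for mass steps of about 80 Da, and use phospho-Ser/Thr and tag blots to confirm the modification and the amounts. Check on a gel that the kinase isn't ubiquitinated, since your plate signal may not distinguish which protein bears the chains.

If phosphate and TR-FRET rate decline together and recover with kinase, phosphorylation supports activity. Try site mutants before describing it as obligatory.

Stay with your usual strain, and adopt dephosphorylated ligase as the plate baseline if treatment reduces phosphate or rate relative to the mock.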